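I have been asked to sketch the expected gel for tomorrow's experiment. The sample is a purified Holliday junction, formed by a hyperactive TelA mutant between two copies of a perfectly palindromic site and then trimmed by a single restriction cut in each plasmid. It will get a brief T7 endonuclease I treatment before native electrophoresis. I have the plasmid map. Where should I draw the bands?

I need the distances, a and b, from the palindrome's centre to each end. My reflex is to draw two-arm products, but these junctions mostly come apart into single arms, apparently cut on all four strands, even in brief digests. I will therefore draw a and b boldly, with a + b, 2a and 2b as minor bands. An asymmetric centre would not reliably change that. Since the evidence comes from one system, I will add lanes of untreated junction and digested linear substrate to check that the arms come from junction cleavage.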